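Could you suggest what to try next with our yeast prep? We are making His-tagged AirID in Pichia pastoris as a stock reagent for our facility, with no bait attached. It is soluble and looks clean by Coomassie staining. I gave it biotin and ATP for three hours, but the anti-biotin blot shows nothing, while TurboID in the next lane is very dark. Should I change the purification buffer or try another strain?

Keep both for now. TurboID was selected for self-labelling, whereas working AirID is expected to stay blank when unfused, although its bait fusions can become labelled. Your comparison therefore cannot identify a bad prep.

Set up two tubes containing biotin, ATP and an AviTagged protein that runs well away from 35 kDa. Add AirID to one, incubate, and probe both for biotin. If the substrate gains signal with AirID, your prep is catalytically active. Self-labelling has been examined in few hosts, so inspect the enzyme's position too, but let the substrate decide.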